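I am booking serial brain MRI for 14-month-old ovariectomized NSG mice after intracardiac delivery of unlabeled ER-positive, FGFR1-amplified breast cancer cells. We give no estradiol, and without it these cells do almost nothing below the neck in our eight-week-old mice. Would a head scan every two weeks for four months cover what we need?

Your recipients are a year older than the mice behind your expectation. Estrogen dependence changes with the host, and aged mice can grow these metastases in body and brain without estradiol or ovaries. Head scans would therefore miss much of the disease. Plan for extracranial tumors in most or all animals. Add body imaging, set humane endpoints for systemic burden, allow for some mice leaving before their final scan, and examine organs at necropsy. The evidence covers few lines, so first follow a small aged cohort with whole-body scans.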